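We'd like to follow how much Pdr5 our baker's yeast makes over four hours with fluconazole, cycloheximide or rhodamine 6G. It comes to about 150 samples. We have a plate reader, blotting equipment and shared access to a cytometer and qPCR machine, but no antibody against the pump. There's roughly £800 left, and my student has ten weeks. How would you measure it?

I'd tag Pdr5 with GFP at its own locus and use the cytometer. It needs no antibody, costs little per sample and lets you exclude dead cells. The catch is that rhodamine 6G spills into the GFP channel, and its retention depends on Pdr5 itself, so plan on anti-GFP blots for that arm.

1. In weeks 1 to 3, borrow the PDR5-GFP strain from the yeast GFP collection, or tag the C terminus by PCR. Check that it fluoresces at the cell surface. Compare MICs for the parent, tagged strain and pdr5Δ in twofold dilutions of all three drugs, since a tag may spare resistance to one while weakening it to another. Partial loss is acceptable for following expression if you report it, but redesign the tag if the strain approaches the knockout on any drug.

2. In weeks 4 and 5, pilot doses that only modestly slow the tagged strain's growth. Try 4 to 32 µg/ml fluconazole, 0.02 to 0.2 µg/ml cycloheximide and 1 to 10 µg/ml rhodamine 6G, going lower if its MICs are reduced. Too much cycloheximide will block the synthesis you're measuring. Include untagged cells with each drug to establish background.

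3. In weeks 6 to 8, run three independent cultures in synthetic complete medium at 30°C, dosing at OD600 0.2. Sample at 0, 0.5, 1, 2, 3 and 4 hours with matched vehicle controls, keeping cells in log phase because Pdr5 falls as growth slows. Read 10,000 single cells promptly and report median fluorescence minus background, checking scatter for changes in cell size.

4. Freeze pellets as you go, and blot the rhodamine series plus a few samples from the other arms, normalising to total protein. Warm samples at 37°C for 15 minutes, since boiling aggregates Pdr5. That leaves two weeks for repeats.

Allow roughly £300 for anti-GFP, £150 for the strains or primers, and the rest for cytometer time and consumables. GFP takes time to mature, so early fluorescence will lag synthesis.

If cytometer access is tight, try washed cells in the plate reader, accepting lower sensitivity. qPCR is better if your real question is transcriptional induction, and works with all three drugs, but your budget would probably cover only selected time points.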